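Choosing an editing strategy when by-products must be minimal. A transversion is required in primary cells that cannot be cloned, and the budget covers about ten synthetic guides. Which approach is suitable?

I would use prime editing without a second nick, delivering PEmax mRNA and a chemically modified synthetic pegRNA by electroporation. It can make any transversion and usually keeps indels around 1% or below, which matters when you cannot clone away mistakes.

I would spend the ten guides in two rounds:

- Use six on the one or two spacers that nick closest upstream of the edit. Try primer binding sites of about 10 and 13 bases, with templates extending roughly 7 to 15 bases beyond the change.
- Use one on a validated positive control, so you can tell poor delivery from poor design.
- Keep three for refining the winner or adding a PE3b nicking guide.

Where extra changes are acceptable, include a silent PAM mutation or two or three silent substitutions beside the edit, which can help it escape mismatch repair. Keep these clear of splice signals, and avoid a C as the first base of the pegRNA extension.

Start with about 1 to 2 micrograms of mRNA and 100 to 200 pmol of pegRNA per 20 microlitre electroporation. Sequence amplicons after three to five days alongside untreated cells, counting correct edits, indels and scaffold insertions separately. Sanger cannot resolve by-products at this level.

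The alternatives depend on your change and the first results:

- PE3b is the best next step if editing is clean but low. Its guide recognises only the edited sequence, largely avoiding simultaneous nicks. Search NAG as well as NGG PAMs for this guide, since SpCas9's weak recognition of NAG can be enough for the second nick. A given NAG guide may be inactive, so keep it only if it beats the pegRNA alone.
- PE7 is worth considering if you have not bought the mRNA, since it protects the pegRNA's vulnerable end. Order pegRNAs with a compatible tail.
- A C-to-G base editor can suit that particular change if there is no bystander C in the window, though its products are usually less pure.

I would avoid ordinary PE3 and nuclease-based HDR here because of their indels. Before scaling up, confirm the winner in a second donor, if available, and check its top predicted off-target sites.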